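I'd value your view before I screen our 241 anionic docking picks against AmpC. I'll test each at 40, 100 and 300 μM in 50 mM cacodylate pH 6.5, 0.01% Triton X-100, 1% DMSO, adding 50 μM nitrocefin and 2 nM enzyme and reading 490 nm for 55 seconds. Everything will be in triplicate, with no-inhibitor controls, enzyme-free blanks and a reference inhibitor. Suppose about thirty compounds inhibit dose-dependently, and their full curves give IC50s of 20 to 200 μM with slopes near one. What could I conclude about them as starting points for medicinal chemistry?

At these concentrations, the main alternative to specific binding is colloidal aggregation, to which AmpC is sensitive. However, 0.01% Triton X-100 suppresses most such inhibition, charged compounds tend to be more soluble, and aggregators often give steep curves. An occasional detergent-resistant aggregator could remain, but it is unlikely that most of thirty compounds would both resist Triton and give slopes near one.

Optical interference is also a weak explanation. A compound's constant absorbance at 490 nm does not alter a rate, and the enzyme-free blanks would reveal drift or direct reaction with nitrocefin. A potent impurity could account for an individual hit at 100 μM, which justifies checking the identity and purity of the favourites, but it is unlikely to explain a chemically varied set.

The reasonable conclusion is that about 12% of the picks inhibit AmpC, and that most are real, weak inhibitors suitable as early starting points. That is chemically plausible for an active site that recognizes anionic substrates. If inhibition is competitive, Ki values should be modestly below the IC50s, roughly within twofold at this nitrocefin concentration. The curves do not yet establish the docked poses, selectivity or activity in bacteria. Priority should go to compounds with good potency for their size and accessible analogues, followed by substrate-competition kinetics on pure material and crystal structures of the best few.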